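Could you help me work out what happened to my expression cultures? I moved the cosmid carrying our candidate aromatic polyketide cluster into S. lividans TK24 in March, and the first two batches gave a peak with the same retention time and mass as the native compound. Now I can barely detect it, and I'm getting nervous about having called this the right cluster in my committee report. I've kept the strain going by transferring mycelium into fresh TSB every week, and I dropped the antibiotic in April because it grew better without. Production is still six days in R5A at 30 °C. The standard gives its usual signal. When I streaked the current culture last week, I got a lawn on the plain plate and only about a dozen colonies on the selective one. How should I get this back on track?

Your culture has almost certainly lost the cosmid. A lawn without antibiotic and a dozen colonies with it means cells lacking it took over during the unselected transfers. That doesn't undermine your cluster assignment, and production falling along with resistance actually fits it.

Go back to a March stock if you have one. Otherwise, check the original cosmid by restriction digest and reintroduce it into fresh TK24. Restreak the dozen survivors on selection meanwhile, but treat them as a backup, since they may have kept the marker and deleted part of the insert. Check candidates by PCR at both ends and the middle of the cluster.

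Sporulate three independent clones under selection and freeze aliquots in 20% glycerol at minus 80 °C. Start every batch from a fresh aliquot, with antibiotic in the seed culture, then use your usual R5A conditions. An integrating cosmid can generally go without selection during production, while a replicating one should stay on it. If resistant clones don't produce, sequence the cosmid and try fresh medium.

Run empty vector TK24 alongside, and confirm the peak by MS/MS and co-injection with your standard. Tell your committee that two batches produced, the construct appears to have been lost on passage, and you are confirming with fresh clones.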